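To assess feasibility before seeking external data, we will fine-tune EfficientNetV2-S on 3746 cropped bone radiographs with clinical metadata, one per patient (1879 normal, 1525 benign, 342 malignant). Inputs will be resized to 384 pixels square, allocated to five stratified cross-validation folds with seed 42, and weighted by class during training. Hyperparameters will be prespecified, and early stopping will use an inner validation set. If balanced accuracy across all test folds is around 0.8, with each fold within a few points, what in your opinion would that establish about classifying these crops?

A balanced accuracy near 0.8, against a chance level of one third, would indicate that the model separates the three classes reasonably well. Each patient appears once, hyperparameters are fixed in advance, and early stopping never sees the test folds.

Could seed 42 simply have given a lucky split? That can matter with one small holdout set, but here every image is tested exactly once, so difficult cases cannot be left out. Another seed would only rearrange which images train each model, probably moving the pooled score by roughly a point. Agreement among the folds also argues against one easy subset carrying the result. Even with only 342 malignant cases, sampling uncertainty in balanced accuracy is roughly two points either side, which is tiny beside the margin over chance.

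The straightforward reading holds. The result would establish that crops from this collection can be classified with an average per-class recall of about 80%, which demonstrates feasibility and justifies seeking external data.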